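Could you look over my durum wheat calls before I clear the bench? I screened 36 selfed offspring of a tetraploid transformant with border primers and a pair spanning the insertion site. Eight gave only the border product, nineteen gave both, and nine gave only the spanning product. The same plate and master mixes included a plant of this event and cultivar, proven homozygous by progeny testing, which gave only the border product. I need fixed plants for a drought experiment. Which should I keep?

Keep the eight border-only plants as homozygotes. Score the nineteen with both products as hemizygotes and the remaining nine as nulls.

In wheat, two bands can mislead when spanning primers, deprived of an intact target, amplify a same-sized copy from another subgenome. Your proven homozygote gave no spanning product under the same conditions, so your primers are not doing that, and the bands need no extra sequencing. Bag the heads of the eight, save some nulls for comparison, and keep including that control on future plates.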